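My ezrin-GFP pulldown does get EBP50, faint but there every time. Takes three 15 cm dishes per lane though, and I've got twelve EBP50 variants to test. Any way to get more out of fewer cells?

Yes, change the bait. Full-length ezrin is mostly closed, with its own tail masking the EBP50 site on the FERM domain, so little of your bait can bind. I'd use the FERM domain alone (roughly residues 1 to 300), which binds EBP50 tightly.

For twelve variants, I'd make it as a GST fusion in E. coli, so that every variant sees the same batch of bait:

- Induce with 0.2 mM IPTG overnight at 18 °C, and use 5 to 10 µg of fusion on 15 to 20 µl of glutathione beads per pulldown.
- Express each variant in one well of a six-well plate, or a 6 cm dish for poor expressers. Tag EBP50 at the N-terminus, because ezrin binds its extreme C-terminus and a tag there can interfere.
- Lyse in about 300 µl of 50 mM Tris pH 7.4, 150 mM NaCl and 0.5% Triton with protease and phosphatase inhibitors, then clear by spinning.
- Bind for one to two hours at 4 °C, wash quickly three times, and elute in 25 µl of sample buffer. Load half beside 2 to 5% of the input.

Pilot it with wild-type EBP50, using GST alone and EBP50 lacking its last 30 or so residues as negatives. Try a few lysate dilutions and pick one where the signal still tracks input, because such a tight interaction can hide modest defects. Then match the variants by their input bands.

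If you'd rather keep your GFP protocol, cotransfect FERM-GFP with each variant, starting from a 6 cm dish. If you need full-length ezrin, use the phosphomimetic T567D, which opens it partially, and start with a 10 cm dish. Should the signal stay faint even with FERM, check the unbound fraction to see whether the beads are capturing your bait.

Any variants meant to affect regulation of the interaction are worth confirming afterwards with wild-type ezrin at your current scale.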